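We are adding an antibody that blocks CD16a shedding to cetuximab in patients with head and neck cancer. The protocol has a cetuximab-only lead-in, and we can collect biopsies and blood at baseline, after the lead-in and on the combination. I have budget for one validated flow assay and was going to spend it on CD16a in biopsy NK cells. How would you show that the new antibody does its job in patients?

Spend the budget on blood NK cells. In a biopsy, surface CD16a also reflects synthesis and internalisation, so it may fall even when cleavage is blocked. Receptor engagement and TGF-β are plausible, unproven contributors. You could end up abandoning an active drug.

At each visit, lyse the red cells in anticoagulated blood and stain promptly in the cold, using a CD16 clone shown not to compete with your drug. Gate live CD45⁺CD3⁻CD56⁺ singlets, excluding myeloid cells and leaving CD16 out of the NK definition. Set positivity with a fluorescence-minus-one control and calculate 100 × CD16a⁺ NK cells / all NK cells.

First ask whether the lead-in lowers this value from baseline, because rescue requires a loss. Then ask whether it recovers on the combination.

The preference for blood comes from limited mouse work, so check both changes in your first patients before fixing acceptance limits. If they are unclear, stimulate NK cells with PMA and test whether the drug preserves surface CD16a and reduces soluble CD16a.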